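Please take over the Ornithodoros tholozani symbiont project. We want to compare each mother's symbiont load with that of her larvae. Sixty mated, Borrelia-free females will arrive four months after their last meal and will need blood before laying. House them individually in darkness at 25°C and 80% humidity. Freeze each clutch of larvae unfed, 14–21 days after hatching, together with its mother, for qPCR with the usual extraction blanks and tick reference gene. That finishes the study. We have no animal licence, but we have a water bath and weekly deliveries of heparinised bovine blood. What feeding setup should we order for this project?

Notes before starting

The size of this order depends on how long the ticks stay attached. Reinforced silicone membranes, hair extracts and twice-daily blood changes exist for hard ticks, which cement themselves in and feed for days. O. tholozani is a soft tick whose adults generally engorge within an hour or so. Stretched Parafilm over warm blood should last that long, and four months without food ought to leave these long-lived females hungry and healthy.

Do I need to feed anything besides the mothers? The larvae are frozen unfed, so no, provided they are still larvae at collection. O. moubata would be awkward here because its larvae moult without a meal. Those of O. tholozani need blood to advance, and their reserves should comfortably cover three weeks at 80% humidity. I therefore need no equipment for immature stages.

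Next is the blood itself. Recipes for long feeds often include antibiotics, which could alter the very symbionts I am counting, but fresh blood will hardly spoil in an hour and can be used as delivered. Heparin suits tick feeding, although it can inhibit PCR, and only the mothers will have swallowed it. They will be extracted many weeks later, however, and substantial inhibition should show in the reference gene already planned. That gives me no reason to change the supply.

Could one meal yield too few families? A mated female normally lays after a full feed, though some will refuse or be slow to lay. Sixty allows for losses, and weekly deliveries let me offer reluctant feeders another meal. Each clutch is timed from its own hatching, so stragglers do no harm.

I will order a few simple glass or acrylic feeding cylinders with fine mesh lids, Parafilm, shallow blood dishes and a rack to hold them in our bath at 37°C. The females will feed in darkness and then go into their individual tubes. I am confident that this is enough for the whole study.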